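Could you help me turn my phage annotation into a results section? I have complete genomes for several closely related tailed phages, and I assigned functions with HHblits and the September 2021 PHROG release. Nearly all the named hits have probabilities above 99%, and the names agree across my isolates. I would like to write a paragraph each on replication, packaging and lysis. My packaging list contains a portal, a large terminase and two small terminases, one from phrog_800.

Resolve those two small terminases before writing, because phages normally need only one. Your probabilities establish family membership, and agreement among isolates adds nothing about the name, since they all inherit it from one database entry.

Start by locating both genes and favoring the one next to the large subunit. Then run all your profiles against pdb70, including the well-annotated ones. Consider matches with probability over 80% and E-value under 1e-3, checking how much of each protein aligns. Finally, ask which proposed function suits the surrounding genes.

I expect phrog_800 to leave your packaging paragraph. Its Kuttervirus members resemble deoxynucleoside kinases and are encoded beside other nucleotide enzymes, well away from the terminases. If yours show the same, overrule the label despite its score and discuss a putative deoxynucleoside kinase under replication. Cite the former name, the release and your reasons, and say that the activity is inferred.

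Make sure each genome retains a small terminase and that the gene order is shared. If structures and neighbors disagree or tell you nothing, leave the function uncertain.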